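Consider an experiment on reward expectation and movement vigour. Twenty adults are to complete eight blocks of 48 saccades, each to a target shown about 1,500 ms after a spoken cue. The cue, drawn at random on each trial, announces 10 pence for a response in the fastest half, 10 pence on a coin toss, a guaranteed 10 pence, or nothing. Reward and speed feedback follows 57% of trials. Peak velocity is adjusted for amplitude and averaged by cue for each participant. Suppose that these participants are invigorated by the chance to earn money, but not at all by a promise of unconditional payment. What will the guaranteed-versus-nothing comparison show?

Our readout is how fast the eye moves for a given distance, so larger saccades are already accounted for. We need to ask what else could separate guaranteed from nothing trials if the promise itself has no effect.

One candidate is carryover, since a recent win might energise the next saccade. To bias our comparison, though, wins would have to precede one cue more often than the other. Each cue is drawn at random, so both inherit the same reward history on average. Feedback on the current trial arrives after the movement and cannot affect it, and giving feedback on only 57% of trials does not disturb that balance. With about 96 trials per cue per person, even appreciable carryover mainly adds noise.

We might also wonder whether the chance to earn money keeps people energised throughout the block. It could, but that would lift both conditions together. A difference would require them to mistake guaranteed payment for something they must earn, which is unlikely with explicit cues and 1,500 ms to process them.

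We should therefore see essentially no difference in amplitude-adjusted peak velocity between guaranteed and nothing trials, apart from sampling noise. The invigoration should appear instead in the performance-dependent versus coin-toss comparison.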